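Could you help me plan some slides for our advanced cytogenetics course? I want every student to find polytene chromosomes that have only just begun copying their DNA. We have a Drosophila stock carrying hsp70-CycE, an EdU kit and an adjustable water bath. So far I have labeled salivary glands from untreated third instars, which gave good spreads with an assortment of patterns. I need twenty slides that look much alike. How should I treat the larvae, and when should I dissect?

Give the larvae 30 minutes at 35 °C, and dissect 70 to 90 minutes after they leave the bath. The familiar 37 °C shock makes entry into S phase late and ragged, so your students would each see a different stage. The probable cause is that 37 °C blocks general transcription, and cells recover at different speeds.

Pick animals on the verge of pupation, since younger ones have S phases of their own under way. Keep them in a damp, ventilated tube, confined below the waterline, then return them to room temperature. Put the dissected glands in 4 µM EdU in PBS for 7 to 10 minutes and fix at once.

The temperature advice rests on qualitative observations, and your stock may keep a different schedule, so rehearse first. Sample at ten-minute intervals from 60 to 100 minutes, including unheated larvae of the same stage. Look for faint overall labeling, a few dozen bright sites in puffs and loose regions, and dark compact bands. Make the class set at the first time when almost every nucleus looks early.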